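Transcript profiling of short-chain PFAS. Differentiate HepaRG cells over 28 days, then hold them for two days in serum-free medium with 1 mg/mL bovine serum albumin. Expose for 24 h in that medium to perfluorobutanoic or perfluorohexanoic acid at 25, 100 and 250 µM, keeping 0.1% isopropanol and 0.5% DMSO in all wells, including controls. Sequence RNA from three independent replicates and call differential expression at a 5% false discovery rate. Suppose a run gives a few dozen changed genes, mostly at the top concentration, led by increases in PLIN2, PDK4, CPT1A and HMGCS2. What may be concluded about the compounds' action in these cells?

Sequencing measures relative transcript abundance in the cells remaining at harvest. PLIN2, PDK4, CPT1A and HMGCS2 govern lipid storage, fuel selection, fatty acid oxidation and ketogenesis, and all are characteristic PPARα targets in hepatocytes. Perfluorinated carboxylates resemble fatty acids, making weak activation of that receptor a natural explanation. The question is whether anything else here would give the same pattern.

Cell injury at 250 µM is one candidate. To explain the result, it would have to dominate the RNA pool or substantially alter the mixture of surviving cells. That would usually change hundreds or thousands of transcripts, with stress genes rising and differentiated liver functions falling. A few dozen changes led by coordinated induction of lipid metabolism fit poorly, and these short-chain acids have low cytotoxicity at such concentrations. A viability assay would be a useful confirmation, but death is an unlikely explanation.

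The medium is another candidate, since serum withdrawal and fatty acids carried on albumin can affect the same genes. However, controls share the medium, its two-day equilibration and both solvents. The compounds could displace some fatty acid from albumin, but there is only about 15 µM protein, and these short chains compete poorly with long-chain fatty acids. Their modest binding also means that albumin cannot sequester most of the top dose. If the compounds were inactive, treated and control wells would share the same background, leaving few or no significant genes and no coherent concentration-related programme.

The run therefore supports a modest PPARα-type response, mainly at 250 µM, for whichever compound produces these changes. It indicates low potency and a fairly selective effect on lipid-handling genes over 24 hours. Proving dependence on PPARα rather than a related receptor would require an antagonist or knockdown, and the transcripts alone do not establish direct binding, altered lipid flux or harm at environmental exposures.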